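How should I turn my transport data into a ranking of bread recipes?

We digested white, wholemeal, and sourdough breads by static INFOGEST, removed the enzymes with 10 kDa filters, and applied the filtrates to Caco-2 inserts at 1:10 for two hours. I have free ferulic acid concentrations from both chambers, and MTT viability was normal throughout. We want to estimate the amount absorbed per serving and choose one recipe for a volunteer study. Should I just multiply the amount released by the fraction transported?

That product can serve as a laboratory ranking index, but only if the monolayers stayed intact. At 1:10, a 10 kDa digest filtrate can sharply lower transepithelial electrical resistance (TEER) while MTT looks normal. Your winner could simply be the bread whose digest caused the most leakage. Unless you have resistance readings showing otherwise, repeat the transport step with 3 kDa filtrates, which generally preserve the barrier at 1:10.

1. Digest water alongside the breads, and treat everything identically.
2. Centrifuge the intestinal digests at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatants through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C. Measure ferulic acid before and after, since anything bound to large material may be lost.
4. Filter at 0.22 µm and store at −80°C.
5. Dilute 1:10 in serum-free, phenol red-free DMEM and apply to washed monolayers.
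6. Pilot every bread for two hours, reading TEER immediately before and after. Include medium-only wells, because washing itself can shift resistance.

Calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Both this value and viability must reach 80% of control. If the water digest fails, suspect leftover digestive fluid components. If only a bread fails, suspect something released from it. Dilute further in either case, preferably to one strength that all the breads pass. Don't move to 1:5 for more signal without testing, because tolerance depends on the food.

The evidence for these conditions is limited and other labs have had mixed results, so let your pilot decide, particularly for polyphenol-rich wholemeal. Then multiply the amount released per serving by the fraction transported across passing monolayers. Use that to rank the recipes, and leave actual human absorption to the volunteer study.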